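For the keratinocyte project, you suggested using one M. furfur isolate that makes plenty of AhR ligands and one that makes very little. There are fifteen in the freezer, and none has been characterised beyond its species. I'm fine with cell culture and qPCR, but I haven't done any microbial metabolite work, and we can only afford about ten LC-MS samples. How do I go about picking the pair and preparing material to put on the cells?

Screen all fifteen with an AhR readout, since colour is only a rough guide, then confirm by LC-MS. Avoid relying on Tween 80 agar, which can make capable producers look weak.

1. Grow matched inocula on peptone-free modified Dixon agar with and without 0.5 mg/ml tryptophan at 30°C for 8 to 10 days, alongside uninoculated plates.
2. Extract equal agar areas with ethyl acetate, evaporate in a hood and redissolve in DMSO. Freeze aliquots in darkness, as the ligands are light-sensitive.
3. Treat keratinocytes with three tenfold dilutions, keeping DMSO at 0.1%. Measure CYP1A1 by qPCR at six hours and check viability, including vehicle, uninoculated extract and 10 nM FICZ controls.
4. Retest low candidates on a minimal agar of glucose, salts including sulfate, Tweens and bile, with tryptophan as the nitrogen source.
5. Submit duplicate cultures of two high and two low isolates, plus a blank, requesting malassezin, indirubin, FICZ and indolocarbazole.

Choose a pair that differs on both media with similar growth, so you aren't just comparing biomass.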